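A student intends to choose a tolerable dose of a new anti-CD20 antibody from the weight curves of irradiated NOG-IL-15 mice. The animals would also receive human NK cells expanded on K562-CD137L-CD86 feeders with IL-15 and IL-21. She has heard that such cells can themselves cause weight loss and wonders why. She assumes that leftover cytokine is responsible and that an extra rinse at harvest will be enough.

**How could the cells distort her choice of dose?**

Cells kept in cytokines until harvest cause weight loss 24–48 hours after transfer. It is usually transient, worse after irradiation, and drastic with some donors. If she attributes it to the antibody, she may reject a tolerable dose.

**Is leftover cytokine the reason?**

It could be, as could feeder debris, but the likely cause is activation of the NK cells themselves. Resting them lowers CD69 and IFN-γ while preserving CD16, NKp46 and NKG2D, which fits that explanation without proving it. A last-minute rinse gives activation no time to subside, whereas washing and resting makes sense for any of these causes.

**What should she do?**

She should wash the cells and culture them without cytokines for the final 2–4 days, which prevents the loss and preserves persistence and antibody-dependent antitumor activity. She should weigh the mice before transfer and daily for at least three days, observing approved humane endpoints. She should then choose the antibody dose against irradiated controls given rested cells alone or vehicle.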